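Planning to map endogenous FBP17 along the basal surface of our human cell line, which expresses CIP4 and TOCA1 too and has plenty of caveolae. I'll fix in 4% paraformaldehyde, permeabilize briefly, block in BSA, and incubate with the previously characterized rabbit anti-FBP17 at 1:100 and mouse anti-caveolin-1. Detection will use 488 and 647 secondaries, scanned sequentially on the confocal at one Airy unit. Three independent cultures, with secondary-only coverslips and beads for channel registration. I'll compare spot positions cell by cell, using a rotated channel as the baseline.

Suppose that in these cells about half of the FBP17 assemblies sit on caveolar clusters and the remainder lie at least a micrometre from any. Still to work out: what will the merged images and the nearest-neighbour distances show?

The merge should show two kinds of FBP17 spot, with about half overlapping caveolin-1 and the rest clearly separate. Distances to the nearest caveolin-1 spot should form one group below roughly 0.2 to 0.3 μm and another at 1 μm or more, with few between. Rotation should give a broad distribution with some chance overlap, since caveolae are plentiful, but without the sharp near-zero peak or the gap.

Could the antibody also see CIP4 or TOCA1? Both are related proteins that form membrane puncta, and secondary-only coverslips would not reveal that. However, pulling the caveolar share from a half down to a third would take one false, non-caveolar spot for every two real ones. That is substantial cross-reaction for an already characterized antibody, and the mere presence of the relatives gives no reason to expect it. Faint off-target staining would leave the two groups intact.

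The two-population prediction holds. A micrometre is well above confocal resolution, so I expect a clearly bimodal histogram, with about half the FBP17 spots in each group.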